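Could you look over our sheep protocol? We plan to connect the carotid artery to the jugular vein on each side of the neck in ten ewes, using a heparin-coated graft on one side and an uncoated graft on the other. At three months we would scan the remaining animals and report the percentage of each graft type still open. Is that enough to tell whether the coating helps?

A percentage based on the remaining ewes could flatter both grafts by omitting animals that the grafts made ill. In goats with this bilateral layout, some develop narrowing of both jugulars and brain swelling within about four weeks and need euthanasia. Results vary between laboratories, and the risk isn't established in sheep. If it carries over, you would lose whole animals long before your scan, so check your first few ewes.

Agree on neurological humane endpoints with your veterinarian. Record narrowing and flow in both jugulars by Doppler ultrasound before surgery and weekly afterward. Look daily for head swelling, dullness, head pressing, unsteadiness, blindness or seizures. Any of these, or narrowing of both veins, needs emergency veterinary review even if the grafts flow well. After an early death, examine the brain, jugulars and graft junctions, and count both grafts in your percentages.

If the problem appears, first try one graft per remaining ewe, randomizing coating and side and preserving the opposite jugular. That doubles the animals per graft and its protection is unproven, so keep monitoring. If the first ewes stay healthy and drain freely well beyond four weeks, keep the pairing and monitor the rest the same way.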